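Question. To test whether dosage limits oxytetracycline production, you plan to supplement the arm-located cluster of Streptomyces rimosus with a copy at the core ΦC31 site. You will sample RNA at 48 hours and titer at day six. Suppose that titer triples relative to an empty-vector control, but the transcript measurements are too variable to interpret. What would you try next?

Model answer. The control lacks both the added material and its placement, so their effects are pooled under one name. Similarly, empty delivery particles can expand blood progenitors, by an unknown route, inflating their cargo's apparent effect against buffer.

Here a productive chromosomal neighbourhood could inflate the apparent effect of copy number. Better RNA data would not help, because both explanations predict higher expression.

Moving a single cluster can raise titer as much as having two, although reports conflict and each background needs testing. I would delete the native cluster, integrate one copy at ΦC31, and ferment several verified clones with the existing strains. Tripled titer would mean that relocation suffices, control-level titer would support dosage, and an intermediate value would suggest both.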